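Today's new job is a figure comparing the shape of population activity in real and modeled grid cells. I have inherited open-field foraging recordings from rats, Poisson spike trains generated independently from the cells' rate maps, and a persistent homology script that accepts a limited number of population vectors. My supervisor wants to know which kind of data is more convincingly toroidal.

Real grid cells fire according to location while shared rhythms push their rates up and down together. The modeled cells know only location. A crowded time bin therefore probably means a dependable pattern in the animal, and an accidental surplus of spikes in the model.

My instinct was to feed the script random bins, but that would wash out much of the real torus while showing the model at its best. Taking only crowded bins would tilt things the other way, even if I raised the model's rates.

So the figure needs two columns, one for 15,000 random movement vectors and one for the 15,000 most active. It needs three rows: recording, plain model, and rhythmic model. For the last, I'll sum cosines at the spike spectra's peaks, rectify the sum, scale it to average one, and multiply every cell's rate by it. That row should behave like the recording.

I'll process every panel alike and repeat simulations and draws about 20 times, since the reversal's size is uncertain. One poor panel won't justify writing "no torus."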